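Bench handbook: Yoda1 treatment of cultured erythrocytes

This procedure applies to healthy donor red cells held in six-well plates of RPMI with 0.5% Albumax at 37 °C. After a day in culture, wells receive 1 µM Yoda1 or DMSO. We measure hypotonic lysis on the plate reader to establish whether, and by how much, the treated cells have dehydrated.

The natural first attempt is to borrow the 30-minute incubation used in saline and add an hour for safety. That will probably show nothing, because in this medium dehydration takes about 6 hours to become detectable.

1. Dose early and harvest at 0.5, 3, 6 and 24 hours, using about four donors with DMSO wells at every harvest. Continue even if the first two pairs of curves overlap, as that is expected.
2. Treat a separate aliquot with 1 µM Yoda1 for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. This distinguishes a slow response from a failed drug or assay.
3. Mix 10 µL samples with 250 µL of graded hypotonic saline, spin after 5 minutes, and read supernatants at 415 nm to quantify lysis.
4. Fit four-parameter sigmoids and subtract the DMSO midpoint from the treated midpoint. Dehydration makes this negative.
5. Confirm late shifts by wet and dry pellet weights, and add harvests around the onset, because the evidence for this timing is thin.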